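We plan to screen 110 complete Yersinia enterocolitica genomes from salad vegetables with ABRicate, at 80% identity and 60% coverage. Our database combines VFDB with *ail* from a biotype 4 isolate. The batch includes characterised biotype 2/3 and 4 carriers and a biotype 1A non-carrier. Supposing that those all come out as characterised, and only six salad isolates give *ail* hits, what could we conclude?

**Best answer:** You would be inferring absence from a failure to recognise something, which misleads when the target takes a form the detector cannot see. On Western blots, for example, an antibody can lose sight of a protein after enzymatic sugar removal, possibly because its binding site has changed. Stock VFDB at your thresholds can likewise overlook *ail* in every Y. enterocolitica carrier, probably because its reference is too distant.

Your database, however, includes this species' own gene, and in your scenario the same run correctly sorts known carriers and a non-carrier of that species. Those are the conditions under which a screen's negatives can be read normally. Conclude that six of the 110 carry *ail* and the rest are negative, and report that with your database version, thresholds and control results.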